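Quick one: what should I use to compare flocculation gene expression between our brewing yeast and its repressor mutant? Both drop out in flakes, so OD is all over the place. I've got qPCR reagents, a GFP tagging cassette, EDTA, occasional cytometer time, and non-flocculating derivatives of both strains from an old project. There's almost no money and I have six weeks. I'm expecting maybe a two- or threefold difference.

Use RT-qPCR on the two original flocculating strains. Normalising to reference genes takes OD out of the measurement, and two- to threefold is readily detectable. The non-flocculating derivatives may be altered in the very genes or regulators you want to measure.

1. Design primers for your FLO genes in unique regions outside the repeats, using your strain's sequence if available, since the paralogues are very similar. Include Lg-FLO1 for a lager strain. Check for a single product and 90 to 110% efficiency.

2. Grow four independent cultures per strain. To match inocula and follow growth, wash an aliquot and resuspend it in 50 mM EDTA, pH 8, before reading OD. This disperses the calcium-dependent flocs.

3. Harvest in exponential phase and again as sugar runs out, because the parent may switch its FLO genes on late and close the gap. Swirl hard and use a cut tip, or take the whole of a small culture. Spin briefly and freeze immediately, without EDTA treatment.

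4. Extract roughly 50 million cells with hot acid phenol or glass beads, treat with DNase, and reverse transcribe 0.5 to 1 µg of RNA. Include no-RT controls, as FLO genes have no introns to span.

5. Run technical duplicates with two or three references, such as TAF10, ALG9 and UBC6, checking that they are stable across your samples. Do the statistics on delta Cq values, counting each culture as one replicate. Expect a shift of 1 to 1.6 cycles.

Allow two weeks for primers and a pilot and two for the experiment, leaving two for a repeat. If you can't separate the paralogues, use a shared amplicon and report their combined expression.

GFP with cytometry on EDTA-dispersed cells is better if you need to know whether only some cells switch on, but tagging a polyploid brewing strain could eat your six weeks.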